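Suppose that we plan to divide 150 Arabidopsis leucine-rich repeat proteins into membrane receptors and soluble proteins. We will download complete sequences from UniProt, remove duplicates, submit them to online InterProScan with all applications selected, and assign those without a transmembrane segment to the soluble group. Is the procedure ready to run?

One category is defined by an empty field, and all the inputs are already catalogued. A service may answer catalogued inputs from saved results, so any analysis missing from those results produces an empty field every time. Here, true receptors would be filed as soluble, while their correctly reported repeats made the output seem trustworthy.

Around 2013, online InterProScan could omit helices for exact UniProt matches, probably because its saved results excluded licensed predictors. Whether another version does so must be tested before its negatives mean anything.

First submit a known receptor, such as FLS2, both unchanged and with one conservative substitution away from its termini, hydrophobic segments and catalytic motifs. A helix found only in the altered copy confirms the fault. Unless the unchanged copy shows its helix, run TMHMM and SignalP directly on all 150 originals, and assign the groups from those results.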